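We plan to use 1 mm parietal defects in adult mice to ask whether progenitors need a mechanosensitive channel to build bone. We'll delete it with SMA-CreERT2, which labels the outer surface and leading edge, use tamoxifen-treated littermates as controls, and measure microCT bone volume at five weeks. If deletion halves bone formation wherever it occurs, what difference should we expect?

Expect much less than half, for the following reason. You are changing part of a system and reading out the whole, and a strong local response fades when combined with parts that behave otherwise. Electrophysiologists meet an extreme version when a neuron fires at opposite phases of a stimulus wave: averaging the phases cancels two sharp peaks, which only a histogram reveals.

Your components won't necessarily oppose each other, but the scan adds targeted bone to untargeted bone and old skull. A channel that matters greatly could thus be written off.

In these defects, approximately 60% of new bone lies on the dural side, where your driver labels few cells. Halving the other 40% removes a fifth of new bone. Should old bone account for 70% of your measured volume, the difference becomes about 6%, easily lost among mice.

Make separately traced new bone your primary readout. Cut sagittal sections through the centre, with 0.5 mm of flanking bone to start, stain with hematoxylin and eosin, and measure outer, edge and dural areas. Test genotype where injured reporters on your dosing schedule show recombination. That is where your halving should appear.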